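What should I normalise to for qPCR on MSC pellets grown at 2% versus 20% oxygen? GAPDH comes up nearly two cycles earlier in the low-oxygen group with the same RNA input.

Use the geometric mean of two or three validated genes, starting with RPL13A, TBP and YWHAZ. Drop GAPDH, because it is a HIF target and your shift is consistent with hypoxic induction. Normalising to it could make targets look up to fourfold lower at 2% oxygen.

1. Screen those three plus B2M and RPLP0 across both oxygen levels, your time points and at least three donors. Avoid PGK1 and LDHA, which are also induced, and ACTB, which changes during chondrogenesis.
2. Compare raw Cq values at equal RNA input, aiming for group means within about half a cycle. Confirm with NormFinder or geNorm, using only one ribosomal protein gene in the final set because co-regulated genes can look falsely stable.
3. Check that primer efficiencies are 90 to 110%, then subtract the mean reference Cq from each target Cq.

If every candidate comes up earlier at low oxygen, suspect RNA quantification or inhibition, since pellet glycosaminoglycans can carry through extraction. Requantify with a fluorescent dye and run a tenfold cDNA dilution, which should add about 3.3 cycles. If nothing proves stable, normalise to measured RNA input with a spike-in to check reverse transcription.

Your existing cDNA will do for the screen, and GAPDH can stay on the plate as a marker of the hypoxic response.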